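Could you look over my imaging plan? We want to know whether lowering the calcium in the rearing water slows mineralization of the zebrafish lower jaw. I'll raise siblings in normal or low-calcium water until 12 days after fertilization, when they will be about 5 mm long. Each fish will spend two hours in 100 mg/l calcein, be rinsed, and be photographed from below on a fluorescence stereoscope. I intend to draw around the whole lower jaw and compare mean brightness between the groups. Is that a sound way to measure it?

Yes, outlining the whole jaw is appropriate for these fish. That approach becomes a problem in juveniles and adults, where a calcein bath also stains the caps of breeding tubercles, the keratinized spikes on the skin of the lower jaw. Their fluorescence can then be counted as bone. Tubercles appear at about four weeks, or 7.5–9 mm, so your 12-day, 5 mm larvae will not have formed them.

You can proceed as follows.

1. Give both groups the same staining and rinsing times, and mount every larva in the same orientation.
2. Choose an exposure that leaves the brightest jaws unsaturated, and keep it and the illumination fixed.
3. With the group labels hidden, outline each jaw using the same anatomical landmarks.
4. Subtract the mean of a nearby background region from the mean inside the outline.
5. Record body length, so that you can see whether the treatment also affects overall growth.

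Compare the background-subtracted whole-jaw values between the two rearing conditions, just as you planned.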